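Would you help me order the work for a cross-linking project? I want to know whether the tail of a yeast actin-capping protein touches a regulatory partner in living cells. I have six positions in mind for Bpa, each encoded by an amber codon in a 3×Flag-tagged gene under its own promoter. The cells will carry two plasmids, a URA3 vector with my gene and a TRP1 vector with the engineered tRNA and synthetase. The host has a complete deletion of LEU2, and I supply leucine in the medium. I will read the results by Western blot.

Build the six amber mutants directly in your URA3 vector, since the choice of positions is what will decide this experiment. Favor surface residues at the edge of the proposed interface, where Bpa can reach the partner without preventing binding.

Bench experience does point to a backbone problem in yeast Bpa work: with pESC-LEU, a leucine tRNA gene beside the LEU2 marker greatly reduces incorporation. Your plasmids are selected through URA3 and TRP1, so neither brings that marker region into the cell, and you have nothing to remove.

Sequence the mutants and introduce each with the tRNA/synthetase plasmid. Grow the cells at 30°C in SD medium lacking uracil and tryptophan, with 0.5 mM Bpa, to an A600 of about 1.0. Wash them and resuspend them in ice-cold 2% glucose. Irradiate half on ice at 365 nm for 15 minutes, and blot both halves for Flag. A contact appears as a slower band that depends on irradiation and contains the partner.

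Keep both vectors as they are, and order the six pairs of mutagenic primers.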